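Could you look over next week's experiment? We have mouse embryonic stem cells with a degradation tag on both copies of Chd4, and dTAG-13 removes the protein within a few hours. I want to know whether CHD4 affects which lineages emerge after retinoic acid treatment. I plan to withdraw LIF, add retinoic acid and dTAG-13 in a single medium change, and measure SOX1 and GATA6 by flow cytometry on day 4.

Your degrader and differentiation signal arrive in the same medium change. Cells will therefore begin responding while CHD4, or the chromatin arrangement it maintained, is still present. An unchanged lineage profile could simply mean that you intervened too late.

Make the principal arm one that receives dTAG-13 in maintenance medium before the switch and stays on it until day 4, with matched vehicle. Try a 24-hour lead. That figure is borrowed from BRG1 in human neural induction and is not established for your system. At the switch, check CHD4 loss, viability, OCT4 and NANOG in sister wells. If the cells are already deteriorating, pilot shorter leads.

Next, move one end of the treatment at a time. In one series, begin at the switch or one or two days later, and treat until harvest. In another, pretreat everything and remove compound at those same times. Blot for recovery, since washing does not guarantee that CHD4 returns promptly. Score both markers jointly, and adopt the briefest exposure that matches the principal arm.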